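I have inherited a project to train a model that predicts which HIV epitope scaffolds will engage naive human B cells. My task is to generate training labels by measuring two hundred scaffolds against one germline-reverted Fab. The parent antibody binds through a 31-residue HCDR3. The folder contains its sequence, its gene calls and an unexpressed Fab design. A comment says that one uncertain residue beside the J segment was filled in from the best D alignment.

Every label will inherit that one filled-in residue. Alignment offers a guess about what happened in the original donor, while the model is supposed to predict engagement in other people. Their junctions are trimmed and extended independently, and J may contribute more or less, so a different residue could predominate. Switching to the mature residue might just inflate the labels. I need to learn what people commonly have there before measuring anything.

1. I will download deep heavy-chain datasets from several HIV-unexposed individuals. With precursors potentially below one in a million sequences, small datasets will not do.
2. I will make sure that the design reverts every clearly templated D and J residue.
3. I will make an amino acid search expression covering the D motif through the J-encoded end of the loop, anchored there and with unchanged spacing. The uncertain site gets a wildcard, and mutated D sites accept the germline or mature alternative.
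4. I will look at 31-residue loops first and admit more lengths if hits are few, placing no conditions on the V-D junction.
5. I will give each clonotype one vote per donor, tally all twenty residues at the wildcard, and divide each tally by the total votes.
6. I will put the winner in the Fab, even if it is neither the D-encoded nor the mature residue and leaves me fewer binders to train on.

The winner should turn up in independent clonotypes from multiple people and withstand the removal of any single donor. If the vote is thin or close, I will flag that uncertainty with the labels.

Then I can measure the scaffolds. I cannot promise better human priming, since the basis for this choice is only one position in one antibody. The model will also learn from just one junction, possibly with leftover mature residues, so its favorite scaffolds must be tested on varied natural ones.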